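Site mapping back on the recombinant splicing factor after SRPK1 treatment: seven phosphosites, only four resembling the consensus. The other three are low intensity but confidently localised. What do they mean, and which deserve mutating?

The three extras are most likely real but minor sites, picked up because SRPK1 becomes less selective with plenty of enzyme and time. They could also predate the reaction, since a recombinant protein can pick up phosphate in its host, sometimes even in E. coli. Confident localisation says nothing about occupancy, and intensity is only a rough guide because peptides ionise differently. I would mutate the four consensus sites first.

1. Make the combined four-site alanine mutant and compare it with wild type by Phos-tag, scoring the increase over untreated protein, or by radiolabelling. If little signal remains, leave the other three alone, bearing in mind that they could depend on earlier phosphorylation. Single mutants often show little because SRPK1 can use neighbouring serines.

2. Repeat the mapping with about tenfold less kinase at 2, 10 and 60 minutes, including a no-ATP or kinase-dead control with the same substrate batch. Sites appearing only late are probably incidental. Any in the control probably came with the prep, so credit them to SRPK1 only if they rise.

3. Mutate a non-consensus site if it rises early, accounts for substantial new signal in the four-site mutant, or is phosphorylated in cells. Check PhosphoSitePlus and conservation, and favour sites that fall with SRPK1 knockdown or inhibition.

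Check sequence coverage before ordering anything. Trypsin cuts RS repeats into pieces too small to detect, and heavily phosphorylated peptides are easily lost, so the main sites may be missing from your list. Intact mass will count the phosphates, and Lys-C or chymotrypsin with ETD may recover the missing region.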